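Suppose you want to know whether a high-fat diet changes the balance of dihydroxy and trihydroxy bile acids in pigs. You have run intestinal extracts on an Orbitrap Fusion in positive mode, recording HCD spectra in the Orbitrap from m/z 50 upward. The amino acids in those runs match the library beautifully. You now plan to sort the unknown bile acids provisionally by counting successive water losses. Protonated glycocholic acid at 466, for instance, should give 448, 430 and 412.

Before counting, ask whether you could have seen those peaks. You may have learned that an Orbitrap covers fifteen times its first mass. For HCD on a Fusion, budget for about five. Fifty, a perfectly good start on a Q Exactive, takes you only to around 250. Your amino acids fit underneath, while your water losses may fade and leave you undercounting.

For a general method, begin near 85, reaching about 425. Here you need 448, so divide by five and try 90 too. What does that cost? Everything lighter, including the glycine fragment at 76, which you must collect in a separate low-start scan.

The evidence is slim, and laboratories disagree, so test your instrument. Run light, medium and heavy standards from 50, 70, 85, 90 and 100, with energy and ion filling fixed. Watch the absolute signals of the heavy ions, and pick the lowest start that retains them. Then tune collision energy, check the bile acid standards against references, and reacquire. Now you can count water losses.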